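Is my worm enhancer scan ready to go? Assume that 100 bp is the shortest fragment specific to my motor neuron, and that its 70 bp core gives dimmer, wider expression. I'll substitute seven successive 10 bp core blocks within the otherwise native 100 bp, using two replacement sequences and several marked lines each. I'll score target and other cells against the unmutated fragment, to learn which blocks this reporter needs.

Best answer: A core whose pattern shifts on trimming catches the eye, because results from an isolated part may not transfer to the whole. In particular, flanks that seem optional on deletion can prove essential on substitution.

That misleads people who use the bare core as a stand-in, or rewrite its flanks on the strength of it. Your mutations sit within the shortest specific fragment, with both native flanks in place, and your conclusion concerns that very reporter. These are the proper conditions for a standard block scan. Run it as written, and report the blocks where both replacements impair expression.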